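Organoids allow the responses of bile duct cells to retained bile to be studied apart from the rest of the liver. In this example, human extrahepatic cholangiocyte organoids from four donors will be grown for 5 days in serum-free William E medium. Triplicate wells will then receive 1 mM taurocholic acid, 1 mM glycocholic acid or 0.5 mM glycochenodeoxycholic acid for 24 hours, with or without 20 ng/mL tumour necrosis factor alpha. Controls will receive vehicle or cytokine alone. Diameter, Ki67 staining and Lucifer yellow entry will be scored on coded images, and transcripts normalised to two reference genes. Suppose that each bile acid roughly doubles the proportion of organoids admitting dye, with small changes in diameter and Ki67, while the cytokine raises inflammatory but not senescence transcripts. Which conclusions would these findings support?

The natural reading is that all three bile acids make the epithelium leakier while having little effect on growth. An intact organoid excludes Lucifer yellow, so doubling the proportion that admit it means that more organoids have an impaired barrier.

Dying cells would also let dye through, which raises the question of whether these doses simply cause widespread apoptosis. That would require them to be broadly lethal within a day. However, conjugated bile acids are largely ionised at culture pH and cross membranes poorly, and 0.5 to 1 mM is below the range in which these ones form detergent micelles. Glycochenodeoxycholic acid can kill hepatocytes at such doses, but cholangiocytes are adapted to bile, and the much milder taurocholic and glycocholic acids produce the same effect here. Extensive death should also leave shrunken or collapsed organoids with markedly less Ki67, whereas both measures barely move. Widespread apoptosis is therefore a poor explanation.

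The barrier interpretation holds. In organoids from these four donors, 24 hours of conjugated bile acid exposure increases permeability, with size and proliferation largely preserved. Tumour necrosis factor alpha induces an inflammatory response, with no transcriptional sign of senescence over that period. Whether it also worsens the leak can be read by comparing the combined treatments with each agent alone, using the donor as the unit of replication.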